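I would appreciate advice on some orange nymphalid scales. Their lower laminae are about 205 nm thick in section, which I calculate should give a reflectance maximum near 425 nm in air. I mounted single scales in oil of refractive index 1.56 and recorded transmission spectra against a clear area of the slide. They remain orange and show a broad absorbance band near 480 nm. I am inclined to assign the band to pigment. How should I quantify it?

Your assignment is sound, and ordinary absorbance analysis will do.

A gap like yours would mean something different if you had measured underside reflectance in air. There, lamina features often fall 40–80 nm to the red of section-based calculations, as though the film had gained 20–25 nm, and neither tilt nor coating is responsible. Not every lab sees this, so you would need to check it against your own paired sections and spectra.

Your scales, though, are in oil that matches chitin's index. That suppresses the surface reflections responsible for interference, leaving no thin-film peak to correct. The calculated 425 nm has no bearing on this band.

1. Confirm that oil has filled each scale, and avoid trapped bubbles.
2. Subtract the dark signal from the sample intensity I and the reference intensity I₀.
3. Compute A = −log₁₀(I/I₀) at each wavelength.
4. Average several scales per butterfly, keeping cover and ground scales apart.
5. Report the pigment band at its measured 480 nm, with its height and variation among individuals.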